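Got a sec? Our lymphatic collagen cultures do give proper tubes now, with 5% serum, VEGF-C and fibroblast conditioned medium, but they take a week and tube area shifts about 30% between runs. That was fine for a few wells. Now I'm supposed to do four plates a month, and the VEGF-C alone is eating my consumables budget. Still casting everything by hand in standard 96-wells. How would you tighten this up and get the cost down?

I'd shrink the cultures and standardize the conditioned medium first. Feeding volume drives most of your VEGF-C bill, and conditioned medium is the likeliest source of drift, followed by cell passage and collagen neutralization.

Move to 96-well angiogenesis plates, which take about 10 µL of gel and 70 µL of medium, or half-area plates with roughly 25 µL of gel and 75 µL of medium. The former image better, while the latter are cheaper, so I'd start with half-area. Cast from one cold master mix, check that its pH is about 7.4, and dispense with a repeating pipette, remixing every few rows. Fill the perimeter wells with PBS.

Before stocking up, pilot a defined medium that can give dermal lymphatic tubes in 48 to 72 hours without VEGF-C, serum or conditioned medium. Use M199 with insulin-containing Reduced Serum Supplement II, 50 ng/mL FGF-2 and 40 ng/mL each of IL-3, SCF and SDF-1α. Alone this gives mostly unstable cords, so oppose regression from the first feed with 100 µM IBMX and 10 µM each of forskolin, SB239063 and tubacin, renewing everything at 48 hours. It isn't widely validated and the drugs may mask treatment effects, so compare cost, variability and a known response.

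If you keep your current medium, make enough conditioned medium for three months, using a fixed fibroblast density and a 48-hour collection. Pool it, filter it and freeze single-use aliquots at minus 80 °C. Reserve one lot each of serum and collagen, and bank the endothelial cells so every run starts at the same passage and time after thawing.

Then spend one plate testing VEGF-C at full, half, quarter and zero dose, either throughout or for just the first three days. Fibroblasts supply some VEGF-C themselves, so you may need less than you think. Choose the cheapest condition comfortably on the plateau, since the steep part of the curve amplifies variation. Halving both volume and dose cuts use by 75%. Buy one bulk lot, aliquot it with 0.1% BSA, and add it only to that day's medium.

For speed, try 1.5 times your cell density and score on days 4, 5 and 7, checking for open lumens and gel contraction. If it still needs a week, casting one plate weekly meets your target. If the smaller gels perform worse, keep your current plates and take the dose savings.

Run old and new formats together twice before switching. Keep six reference wells on every plate and normalize to them with fixed analysis settings, because some shift in raw area will remain.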